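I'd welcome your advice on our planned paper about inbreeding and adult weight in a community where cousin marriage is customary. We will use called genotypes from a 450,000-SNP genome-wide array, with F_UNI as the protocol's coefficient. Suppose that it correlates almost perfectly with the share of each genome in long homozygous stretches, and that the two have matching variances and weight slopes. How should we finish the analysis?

Keep your protocol. On human arrays, F_UNI slopes fall below those of F_ROH, the genome share in homozygous runs over 1.5 Mb, when F_UNI has extra variance. The multiplier is roughly var(F_ROH)/var(F_UNI), and it matters chiefly in outbred cohorts. Reports differ across labs, which is why a local comparison is worthwhile.

The agreement you describe would settle that comparison. With a variance ratio near one and matching slopes, switching gains nothing. Regress weight on F_UNI, age, sex and ten principal components, mention the agreement, and publish that slope.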